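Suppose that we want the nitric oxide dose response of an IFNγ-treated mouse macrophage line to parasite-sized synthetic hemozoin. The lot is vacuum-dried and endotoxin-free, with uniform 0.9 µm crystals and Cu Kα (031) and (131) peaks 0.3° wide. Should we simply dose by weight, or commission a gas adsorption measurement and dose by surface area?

Bacterial contamination, the customary worry, is answered by the lot's endotoxin status.

Weighed doses of particles can mislead when the grains are finer than intended, probably because each microgram exposes extra surface. Loosely controlled hemozoin synthesis does this, yielding nanocrystals that raise nitric oxide about threefold over IFNγ alone instead of twofold. Such material, however, has crystallites near 0.1 µm and peaks near 0.8° wide. This lot meets both criteria for the intended size. Natural pigment can be more potent than synthetic and would need its own comparison, but our question concerns only the synthetic crystals.

Dosing by weight is therefore sound, and the adsorption measurement is unnecessary. Apply 5, 25 and 50 µg/ml, with and without 100 U/ml IFNγ. Measure nitrite at 24 hours, and divide each value for crystals plus IFNγ by that for IFNγ alone.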